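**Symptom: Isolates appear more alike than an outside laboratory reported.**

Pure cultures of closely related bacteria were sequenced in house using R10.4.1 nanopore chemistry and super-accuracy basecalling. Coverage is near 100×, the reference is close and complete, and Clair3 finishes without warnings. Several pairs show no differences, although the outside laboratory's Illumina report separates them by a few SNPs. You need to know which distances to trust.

**Possible cause:** `--haploid_precise` removes genuine SNPs misclassified as heterozygous. Sites removed from all carriers escape any recheck of Clair3's output.

**Confirm:** Rerun without the option and inspect the missing positions, since versions may differ. Accepting heterozygous calls wholesale introduces more errors than it corrects.

**Fix:** Add filtered BCFtools sites to Clair3's, then recount each in every isolate, requiring a clear majority on both strands or assigning N. Unmask repeats that map uniquely at normal depth. Retain mapping if it validates against Illumina, and compare borderline clusters with polished assemblies, which sometimes perform better.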